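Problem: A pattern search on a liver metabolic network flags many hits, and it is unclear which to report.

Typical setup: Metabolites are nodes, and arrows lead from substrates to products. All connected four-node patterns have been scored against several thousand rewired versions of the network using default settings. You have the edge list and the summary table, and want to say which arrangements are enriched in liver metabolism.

The customary fix is to keep the smallest p-values, but these may be the product of poor sampling. Rewiring generally proceeds as a chain, with each network edited from the preceding one. A chain that moves slowly tends to underestimate variability, so a hit can be overwhelming in one run and marginal in the next. A stricter cutoff does not repair that.

1. Identify the quantity tested. Look in the documentation for concentration, which here is a pattern's count over the total of connected four-node subgraphs. That total varies with rewiring, so concentration and count can point opposite ways. Select your primary measure before proceeding, and output both if possible.

2. Repeat the search under at least four seeds. This is the decisive check. Export per-network counts and look for differences between chains in histogram shape, mean, standard deviation and hits. For a chain of N networks, sum the autocorrelations ρ over lags and take N/(1 + 2Σρ) as its effective size. A good value alone does not rule out trapping.

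3. If the chains conflict, allow more switches both before the first sample and between later ones. Independent networks can be built by random stub pairing, restarting completely after any invalid edge, though metabolic hubs will probably make that impractical. Mark hits that never stabilize as unresolved.

4. Recalculate probabilities directly. Count the b networks at or above the observed value and use (b + 1)/(N + 1). Resolution ends near the reciprocal of the effective size. Avoid converting z-scores, since without a known distribution even z = 5 guarantees only a p-value of about 0.04 or less.

5. Multiply each p-value by the number of patterns tested. Discuss hits together when their counts track each other closely across the random networks.

6. Record the measure, rewiring settings, fold enrichment, empirical probability and between-run range. Describe concentration hits as taking a greater share of subgraphs, and unrepeated hits as candidates.

Evidence for these faults is limited to one program and a selection of directed and constructed networks, so use step 2 to assess your own. Matching chains are reassuring but do not establish uniform sampling.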